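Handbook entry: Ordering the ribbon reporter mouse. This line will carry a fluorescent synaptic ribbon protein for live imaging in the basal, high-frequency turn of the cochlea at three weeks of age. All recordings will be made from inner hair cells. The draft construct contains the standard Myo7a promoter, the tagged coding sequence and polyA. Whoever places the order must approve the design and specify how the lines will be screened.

1. Keep the standard Myo7a promoter, because it drives strong expression in inner hair cells, including those at the base. It needs replacing when a project requires basal or uniform outer hair cell expression, since it follows only the canonical isoform, which fades in those cells toward the base. This project records only from inner hair cells.
2. Screen offspring at three weeks as usual, because expression can vary between lines.
3. Identify inner hair cells by their position in the single inner row, because some outer hair cells may also fluoresce.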